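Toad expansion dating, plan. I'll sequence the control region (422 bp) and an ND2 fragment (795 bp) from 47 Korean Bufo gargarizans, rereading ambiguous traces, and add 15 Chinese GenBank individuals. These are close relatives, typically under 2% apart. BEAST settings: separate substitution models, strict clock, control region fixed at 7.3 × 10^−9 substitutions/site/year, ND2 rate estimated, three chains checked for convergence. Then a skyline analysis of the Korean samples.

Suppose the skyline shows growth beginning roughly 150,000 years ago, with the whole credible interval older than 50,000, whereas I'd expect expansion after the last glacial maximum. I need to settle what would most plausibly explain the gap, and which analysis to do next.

The most plausible explanation is that the fixed control region rate is too slow for this timescale, although a real expansion before the last glacial maximum remains possible. The next analysis should test how the date depends on that rate.

Every date here rests on 7.3 × 10^−9, including the estimated ND2 rate, and fixing it leaves calibration uncertainty out of the credible interval. About 0.7% per million years is typical of deep divergences. Rates within populations often appear faster, because mildly harmful variants have not yet been purged and fast sites have not saturated. Dates scale inversely with rate, so a threefold increase would give 50,000 years, and reaching 15,000 to 20,000 would take roughly eight to tenfold.

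Could the strict clock be responsible? It would need large rate differences among lineages, which are unlikely in close relatives with similar generation times and physiology. Modest variation would also push branches in both directions, and would not make the whole genealogy several times too old. With sequences under 2% apart, a relaxed clock would have little information to use and would inherit the same calibration. I'll keep the strict clock.

I'll rerun the Korean skyline at two, five and ten times the present rate, and then with a rate prior based on independent, preferably intraspecific, amphibian calibrations. Since the dates will largely just rescale, the real question is whether the rate needed for postglacial growth is independently defensible. I won't choose it because it gives the date I expected.

If defensible rates still put the onset well before 20,000 years ago, I'll accept an older expansion. That would be reasonable for Korea, which had no ice sheet and could have supported toads through the glacial period.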